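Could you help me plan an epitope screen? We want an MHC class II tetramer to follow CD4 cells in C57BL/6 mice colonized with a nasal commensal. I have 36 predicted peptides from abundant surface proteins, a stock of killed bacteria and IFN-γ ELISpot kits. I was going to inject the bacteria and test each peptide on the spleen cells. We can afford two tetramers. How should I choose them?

Each spot comes from one responding cell. Injected bacteria probably spread the response over so many epitopes that a useful one can sit at background. Immunize with your peptides instead, and put the bacteria in the wells.

1. Prime four groups subcutaneously with nine peptides each, using 100 µg per peptide and 25 µg LPS in incomplete Freund's adjuvant. Add an adjuvant-only group.
2. On day 12, plate 500,000 CD4 cells from draining nodes and spleen with 300,000 irradiated naive splenocytes per well.
3. Recall separately with three-peptide subpools (25 µg/mL per peptide), killed bacteria (titrate around 10⁸), medium, irrelevant peptide and ConA. Develop after about 46 hours.
4. Immunize new mice with promising subpools, then single peptides, since bacterial recall cannot distinguish pool members.
5. Subtract medium counts. Choose two candidates whose peptide and bacterial responses both exceed those of adjuvant-only mice. Bacterial recall is your evidence of natural processing.

Support for this design comes from one species, and either tetramer may fail, so check both in colonized and sham-treated mice.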